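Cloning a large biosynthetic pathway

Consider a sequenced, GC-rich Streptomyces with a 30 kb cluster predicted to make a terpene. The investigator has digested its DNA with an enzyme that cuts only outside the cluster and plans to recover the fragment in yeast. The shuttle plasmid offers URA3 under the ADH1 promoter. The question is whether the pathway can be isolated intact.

Bare plates from a quick attempt could wrongly suggest that the pathway is unclonable. Conventional vectors squeeze two 50 bp hooks between promoter and URA3, where only about 130 bp is tolerated, and these can fail, probably through poor recombination. Longer homology without counter-selection yields mainly reclosed vector.

The remedy is to place the homology around the cassette:

backbone – left arm – pADH1 – cut site – URA3 – right arm – backbone

Each arm is about 1 kb, lies within the genomic fragment, and retains its chromosomal orientation. Boundaries must spare the outermost promoters. The cut site is unique and sits in a short linker, and no second cassette may remain.

Spheroplasts receive 0.1–0.2 µg linearized vector with 2–4 µg digested DNA and are selected for the backbone marker on 1 mg/ml 5-FOA. Reclosure reactivates URA3 and is fatal, but double recombination deletes it.

Success rates are not well established. Candidates therefore need PCR at each end and internally, then a diagnostic digest.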